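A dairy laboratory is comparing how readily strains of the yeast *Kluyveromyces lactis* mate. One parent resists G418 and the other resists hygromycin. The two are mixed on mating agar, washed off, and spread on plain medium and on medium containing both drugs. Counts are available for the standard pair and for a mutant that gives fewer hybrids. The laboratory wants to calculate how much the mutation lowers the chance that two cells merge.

Every hybrid colony records two successes: cells merged, and their product multiplied. Let p be pairs formed per viable cell, f the fraction that fuse, and g the fraction of products that grow. Then, after dilution correction:

Double-resistant colonies / total colonies ≈ p × f × g.

Dividing mutant by wild type gives R ≈ P × F × G, with each capital denoting a relative value. Plates alone cannot separate these factors.

Nor can G be assumed to equal one because an unfused pair of nuclei holds both markers. *Cryptococcus deneoformans* can form dikaryons, but its nuclei often fuse early, and losing the nuclear fusion gene KAR5 from just one parent cuts colonies three- to fourfold, although mutant cells merge normally.

F therefore needs its own measurement. Label one parent fluorescently, score about 100 pairs for signal in both partners, and divide the mutant fraction by the wild-type fraction. Do this with one and with two mutant parents.

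If pairing is equally frequent, P = 1 and G ≈ R/F. This estimate is indirect, so check it by following individual *Kluyveromyces* zygotes.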